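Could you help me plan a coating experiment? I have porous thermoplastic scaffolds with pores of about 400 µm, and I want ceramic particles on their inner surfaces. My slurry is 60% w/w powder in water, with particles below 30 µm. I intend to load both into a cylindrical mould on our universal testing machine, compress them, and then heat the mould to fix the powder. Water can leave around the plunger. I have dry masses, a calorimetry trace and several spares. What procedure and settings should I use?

The setting to get right is plunger speed. Use 100–200 mm/min all the way to your target force. An ordinary testing speed of 1–5 mm/min reaches the same force but leaves little coating, even with pores this much wider than the particles. Probably the water escapes during a slow stroke, and the slurry stiffens before it can enter. Travelling 5 mm takes five minutes at 1 mm/min and only three seconds at 100 mm/min.

1. Compress a spare and choose a peak force below yield. Nominal pressure is force divided by bore area, so 1200 N in a 12 mm bore is about 10 MPa.
2. Add about 1 mL of slurry for a scaffold 10 mm wide and 7 mm tall.
3. Rehearse the fast stroke on another spare. If the force overshoots, lower the stop trigger and keep the speed.
4. Press each sample in displacement control and stop at the target. Partial dewatering is enough.
5. Leave the packed powder in place to support the struts, and heat slightly above your melting peak. For PLA melting at 150 °C, use 155 °C for 45 minutes. Longer heating narrows the pores further.
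6. Cool, sonicate in water for 30 minutes, dry and weigh.
7. Calculate coating fraction as mass gained divided by final mass, and thickness as half the reduction in pore width. For calcium carbonate on PLA, expect roughly 6–8% and 10–30 µm.
8. Section a sample to confirm interior coating, and threshold electron micrographs for coverage, which should be around 60% for those materials.

If the coating is sparse, check speed before altering force or slurry. The evidence for the speed effect is preliminary and comes from one system, so vary speed at fixed force and heating, and work where your mass gain levels off.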